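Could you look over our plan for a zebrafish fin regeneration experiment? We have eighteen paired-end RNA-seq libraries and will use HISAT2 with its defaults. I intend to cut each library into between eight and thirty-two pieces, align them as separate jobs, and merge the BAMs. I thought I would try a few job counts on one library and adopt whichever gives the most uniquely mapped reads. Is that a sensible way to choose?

Use a few multithreaded jobs, with the same number for every library. Maximizing unique reads would probably reward missed alternatives. HISAT2 learns junctions as it runs, and smaller pieces apparently discover fewer competing placements, making some multimappers look unique.

Rough expectations are 1–2% more unique reads and a tenth fewer secondary alignments, with alignment rate nearly flat. Those come from limited human evidence, so check in zebrafish. Align one library whole and at both extremes, then compute 100 × (merged − unsplit) / unsplit for each of those two counts.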